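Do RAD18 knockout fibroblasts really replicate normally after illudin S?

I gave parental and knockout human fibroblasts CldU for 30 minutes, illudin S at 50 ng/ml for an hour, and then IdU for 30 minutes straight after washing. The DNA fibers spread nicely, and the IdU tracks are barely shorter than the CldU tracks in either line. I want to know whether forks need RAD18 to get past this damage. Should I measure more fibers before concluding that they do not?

Best answer: Change the timing first. Illudin S needs metabolic activation, which probably explains why its effect keeps developing for hours after washout. Immediate labeling can therefore make a defective mutant look normal.

Keep your CldU pulse and treatment, but wash and wait about three hours without drug or label before adding IdU. That wait matters more than keeping the tracks together. Measure the colors separately and divide median IdU length by median CldU length. Three hours rests on limited evidence, so check that a known tolerance-deficient line shows shortening while identically timed vehicle controls stay near one.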